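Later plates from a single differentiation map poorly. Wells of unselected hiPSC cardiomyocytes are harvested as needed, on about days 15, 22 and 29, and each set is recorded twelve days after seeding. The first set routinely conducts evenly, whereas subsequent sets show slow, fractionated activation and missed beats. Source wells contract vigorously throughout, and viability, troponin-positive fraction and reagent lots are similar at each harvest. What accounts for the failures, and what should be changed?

The most likely cause is the cells' age at harvest. Around day 15, myocytes separate easily and spread into a continuous sheet. After about day 20, unselected cultures can lose much of this ability, leaving islands joined by thin strands that delay or block activation. The boundary is approximate and its mechanism unknown, but day 22 may already be too late. Viability, troponin fraction and beating in the source well do not measure this ability.

Replate the whole differentiation around day 15 (days 12 to 18) and hold it on the recording plates until needed, allowing at least ten days for conduction to recover. Keep your successful seeding density, include 10 µM Y-27632 for the first 24 hours, and feed every two or three days. Seed a few spares, because older sheets sometimes peel.

Your sets also differ in age at recording, at days 27, 34 and 41. To separate the two effects, map cells replated on days 15 and 29 side by side on day 41, then stain for troponin and vimentin. If only the late harvest fails, harvest age is responsible. Photographs taken during recovery will narrow it further:

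- Clumps present from seeding indicate incomplete digestion. For unavoidable late harvests, use about 200 U/mL collagenase II for 30 to 60 minutes before your usual enzyme, then strain at 100 µm. This alone may not restore conduction.
- An even layer that separates into islands suggests poor spreading and intervening non-myocytes. Enrich before seeding, either magnetically or with about four days in glucose-free medium containing 4 mM lactate.
- Deterioration in both groups suggests a problem with time in culture, such as stromal expansion. Purify before the early replating, or record sooner.

For the missed beats, pace at about twice threshold and slightly above the spontaneous rate. Capture beside the electrode with failure farther away confirms conduction block.

If you simply need a staggered supply, freeze the cells around day 15 and thaw as required, after checking that one thaw maps well. This also keeps recording age constant, so maturation will not confound comparisons between sets.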